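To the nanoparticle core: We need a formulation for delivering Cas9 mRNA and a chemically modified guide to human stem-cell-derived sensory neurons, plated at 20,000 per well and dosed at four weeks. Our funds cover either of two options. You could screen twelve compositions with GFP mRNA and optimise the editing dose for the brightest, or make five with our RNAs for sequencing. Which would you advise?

Thank you for the details. The first option gains its breadth by testing a substitute cargo. That is a bargain only if the compositions keep their order when the real cargo goes in. Where they don't, a larger screen just finds a better carrier for the substitute.

Here, you would eliminate eleven candidates on their handling of one short transcript, although you need a long transcript and a small guide active together. The dose optimisation could then give you a tidy curve for a mediocre editor, with nothing to show that a better one had been discarded.

In human neurons, GFP can put formulations in the wrong order, even when the leader is around four times brighter. Differences in how the RNAs are enclosed, protected or freed are plausible explanations. The evidence is too thin to say how often this happens, and there is no factor for converting brightness into editing.

We advise the five with your own RNAs. We would make small, varied batches, including standard MC3 and MC3 supplemented with a cationic cholesterol derivative, each with equal masses of Cas9 mRNA and guide. Apply 125 ng total RNA per well in 100 µL, plus a lower dose to reveal differences that saturation might hide, in at least three wells each. Compare indels and viability at about two weeks. We'll then remake the best editor for you to confirm in a new differentiation before we scale up.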